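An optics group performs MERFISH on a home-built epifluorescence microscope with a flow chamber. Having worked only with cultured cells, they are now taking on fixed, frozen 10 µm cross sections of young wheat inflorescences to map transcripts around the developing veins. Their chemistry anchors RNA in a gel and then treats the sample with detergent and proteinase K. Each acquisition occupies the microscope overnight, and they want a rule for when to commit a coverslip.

The rule can be derived from what the camera records. At a transcript, a pixel collects probe signal S plus background B. Software can subtract the average background, but its photon noise remains, so the signal-to-noise ratio is roughly S/√(S + B). As autofluorescence grows, dim spots are missed and barcodes fail. This holds on any fluorescence microscope.

The eye reports something different, chiefly how much light the section scatters. In animal samples, removing protein and lipid removes most scattering, which makes transparency a useful sign of progress. Wheat also has polysaccharide walls, which neither reagent targets. They probably explain why it stays visible while giving readable spots. A transparency rule might therefore never admit a coverslip.

Since appearance offers no endpoint, fix the digestion time. Since B limits detection, reduce it and observe it directly. That gives this procedure.

1. Capture a baseline at 10× in the DAPI channel before hybridization, logging lamp power and exposure.
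2. Photobleach for 3–8 hours in 70% ethanol, letting images at the logged settings guide the duration.
3. Once the sample is hybridized and embedded, clear it with proteinase K at 47 °C for one day.
4. Keep it at 37 °C in clearing buffer without protease for one to four days. A lingering outline does not call for more enzyme.
5. Reassess B on acquisition day, before any stain adds to that channel, and bleach 3 hours more if it is high.
6. Stain with DAPI and PolyT and confirm both. Commit the coverslip when B has declined and nuclei contrast well with their surroundings.

The argument supplies neither a threshold for B nor optimal times, and the schedule comes from limited MERSCOPE use. Prepare spare sections and relate the saved images to your own counts per cell, blank barcode rates, bulk RNA-seq agreement and marker patterns.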